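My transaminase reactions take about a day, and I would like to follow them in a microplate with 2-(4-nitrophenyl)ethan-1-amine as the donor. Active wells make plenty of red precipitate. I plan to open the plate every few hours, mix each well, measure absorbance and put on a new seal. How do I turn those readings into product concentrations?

Those concentrations would be unreliable, because opaque suspensions are only semi-quantitative and discarded seals carry away any deposited color. Apply clear adhesive PCR film once, take a baseline, and shake the plate upside down with liquid against the adhesive. The precipitate gathers there in a transparent layer. For each measurement, turn the plate upright, read at 440 nm through that same film, and invert it again. Convert blank-corrected readings using a line fitted to identically handled, fully reacted 0.1–1.0 mM pyruvate standards, and stay within that range.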